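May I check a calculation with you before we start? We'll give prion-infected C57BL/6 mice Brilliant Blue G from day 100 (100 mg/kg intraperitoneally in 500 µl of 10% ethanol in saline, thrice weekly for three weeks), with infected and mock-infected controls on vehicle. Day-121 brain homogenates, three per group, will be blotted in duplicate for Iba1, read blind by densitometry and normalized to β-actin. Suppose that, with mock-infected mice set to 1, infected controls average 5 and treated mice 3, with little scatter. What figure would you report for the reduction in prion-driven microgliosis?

Going from 5 to 3 is a 40% fall in total Iba1, but healthy brain already contributes 1, and that part isn't prion-driven. The excess is therefore 4 in infected controls and 2 in treated mice. Could the repeated ethanol injections shift that baseline? The mock-infected mice get the same vehicle, so it is already in your reference. Iba1 reflects both microglial number and expression per cell, so I'd name the marker and show the three animals per group, averaging their duplicate blots. The calculation is (5 − 3)/(5 − 1), and I'd report a 50% reduction in prion-driven microgliosis, measured as Iba1 above the mock-infected level.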